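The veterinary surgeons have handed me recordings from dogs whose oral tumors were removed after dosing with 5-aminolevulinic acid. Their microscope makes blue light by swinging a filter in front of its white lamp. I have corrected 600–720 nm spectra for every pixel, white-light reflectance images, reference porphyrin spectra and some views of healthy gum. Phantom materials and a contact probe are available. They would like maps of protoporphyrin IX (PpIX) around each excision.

That swinging filter catches my attention, because the lamp behind it still produces red light. Some will get through and bounce off the wet gum. This contribution climbs with wavelength, can outweigh the falling autofluorescence and is untouched by dark or response corrections. If I insisted on a declining baseline, it would end up in my residuals and porphyrin amplitudes.

So my main decision is to leave the slope free. At each pixel I will fit F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, with Pₖ the photoproduct references. Only a and cₖ must be nonnegative.

A line may not be the best shape, so I will inspect residuals from healthy gum, glints and PpIX-free phantoms. Only a persistent pattern would justify curvature or a measured leakage spectrum. I suspect a declining baseline would shrink weak PpIX, whose main peak sits in the shorter half of the window. Since that is reasoning alone, I will add known signals to blanks and fit them both ways.

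Next I need a detection rule. Bleeding can raise the detection limit more than tenfold, which rules out a single concentration cutoff. From the design matrix A and residual variance s², I get the covariance s²(AᵀA)⁻¹ and then h, the 99.99% confidence half-width of a, roughly four standard errors. Opacity will be max(0, 1 − h/a), or zero when a is zero.

For concentrations, I will divide fluorescence by Rx·Rm^p, using calibrated reflectance at 465–485 nm for Rx and 625–645 nm for Rm. The exponent, correction limits and concentration scale must come from my own phantoms, covering realistic absorption and scattering. I will distrust this correction below about 1% blood.

Finally, I will run dilutions against matched blanks, requiring contrast-to-noise above three, and compare with the probe. Whether the maps identify tumor in dogs remains a question for histology.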